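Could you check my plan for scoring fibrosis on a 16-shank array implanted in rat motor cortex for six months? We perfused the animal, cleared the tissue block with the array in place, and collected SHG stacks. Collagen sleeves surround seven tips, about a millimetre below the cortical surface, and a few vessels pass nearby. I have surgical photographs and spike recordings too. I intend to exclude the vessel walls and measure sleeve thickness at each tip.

Hastily discounting these sleeves as displaced pia would understate your fibrosis. That concern arises when an array is pulled out, because surface membrane can come with it and cover the tips. You imaged yours still in the brain, so the collagen cannot have been moved by withdrawal, and you can see that the tips penetrated. There is no need to match vessels to your photographs. Go ahead and mask the vessel walls, apply one threshold throughout, and report sleeve thickness per tip, using cortex at the same depth away from the array as background.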